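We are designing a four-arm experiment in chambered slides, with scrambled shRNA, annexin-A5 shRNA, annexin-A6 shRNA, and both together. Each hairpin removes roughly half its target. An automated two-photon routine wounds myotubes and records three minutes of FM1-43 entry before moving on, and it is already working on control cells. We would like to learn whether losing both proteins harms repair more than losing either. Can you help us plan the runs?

Your routine stops too early to compare these arms reliably. Partial silencing can put roughly one trace in two between clear success and clear failure. If that share differs among arms, dropping those traces or imposing a threshold could distort the double knockdown's apparent effect.

Start differentiation first and transduce every arm about eight hours later, as reducing either annexin can stop myoblasts fusing. Immunostain myotubes for both proteins.

Choose grid-bottomed chambers. Have the routine photograph each field, log its square, and assign identities to targets and spared neighbors. Use one laser dose that most controls tolerate, in 2 mM calcium. Schedule another photograph sixty minutes after each wound. For every arm, calculate absent targets divided by all wounded targets, with about 100 cells across five independent runs. Make sure the software never discards an absent cell as a tracking error. Present repaired, unrepaired and undetermined counts as supporting data.

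Evidence across laboratories is inconsistent, so check spared neighbors and viability staining in all four arms. Weakened adhesion or lingering dead cells would invalidate the comparison.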